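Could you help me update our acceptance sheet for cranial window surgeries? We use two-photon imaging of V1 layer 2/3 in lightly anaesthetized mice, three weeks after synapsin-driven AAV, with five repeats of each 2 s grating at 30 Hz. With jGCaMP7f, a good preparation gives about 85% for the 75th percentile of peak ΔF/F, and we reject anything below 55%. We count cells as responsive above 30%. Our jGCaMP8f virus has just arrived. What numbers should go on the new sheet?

A quick copy of the old sheet would reject healthy preparations. Expect about 0.4 × 85%, or roughly 35%, which is well below your rejection line. Although jGCaMP8f gives larger single-spike signals, its brief peaks fall between 30 Hz frames, and it probably accumulates less signal during a grating.

1. Confirm that your analysis suits this conversion. Subtract 0.7 times the neuropil, calculate (F − F0)/F0 with F0 averaged over the 0.7 s before onset, and take each cell's peak at its preferred grating. Keep five repeats and consistent cell inclusion.
2. Enter 35% as a provisional centre, since the evidence for the ratio is limited.
3. Replace the 30% cell cutoff with one-way ANOVA at P < 0.01 for an evoked increase.
4. Set the rejection line from individual scores of healthy jGCaMP8f mice.
5. Estimate the sampling loss by recording a narrow field at about 120 Hz and comparing peaks before and after keeping every fourth frame. Treat blank periods identically, because noise inflates maxima. Faster scanning may not restore your old amplitudes.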